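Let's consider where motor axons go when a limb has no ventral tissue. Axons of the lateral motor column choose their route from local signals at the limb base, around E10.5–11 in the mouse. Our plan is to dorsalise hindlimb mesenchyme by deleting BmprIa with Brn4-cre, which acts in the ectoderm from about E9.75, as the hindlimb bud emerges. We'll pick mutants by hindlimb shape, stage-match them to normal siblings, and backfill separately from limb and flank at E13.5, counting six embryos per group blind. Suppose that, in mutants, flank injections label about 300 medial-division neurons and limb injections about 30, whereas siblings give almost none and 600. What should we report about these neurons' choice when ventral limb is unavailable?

Let's start with what backfilling relies on. In a normal embryo, we have familiar landmarks and separate nerves, so an injection site identifies a route. In a malformed limb, could our flank injection be catching limb axons? If so, injecting the limb itself should label those neurons well. We get only 30, against 300 from the flank, so spillover is a poor explanation.

We also rely on limb shape to tell us about the tissue at the choice point. Could the base have stayed ventral because Cre acted too late? Deletion starts roughly a day before the choice, and a surviving ventral entry route should admit medial axons. Instead, limb labelling falls twentyfold. A remnant might explain the last 30, but hardly the main shift. Lmx1b staining at the base would settle that detail.

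Finally, our mutant counts total 330, against 600 in siblings. Different injections fill with different efficiency, and some neurons may stall or die, so we can't turn 300 out of 330 into a population percentage.

We should report that medial-division axons largely avoid the dorsalised limb and that many redirect to the flank, which they normally ignore. Their options thus include body wall as well as dorsal and ventral limb. We give the counts as measured, without claiming that every neuron reroutes.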